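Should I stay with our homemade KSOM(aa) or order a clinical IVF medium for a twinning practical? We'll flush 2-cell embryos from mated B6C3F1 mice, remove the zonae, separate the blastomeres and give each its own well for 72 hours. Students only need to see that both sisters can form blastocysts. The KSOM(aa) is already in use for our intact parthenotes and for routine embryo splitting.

Zona-free sisters can stick back together, but separate wells prevent that.

Your plan does resemble one in which a medium copes with two procedures individually and disappoints when they coincide. If the blastomeres come from parthenotes, most pairs can fail in KSOM(aa), however well intact parthenotes and fertilized halves grow. The cause is unknown, and people doing that should pilot SAGE 1-Step and another single-step human IVF medium on the split parthenotes before settling their numbers.

That failure needs parthenogenetic origin, and your embryos come from matings. Split fertilized embryos make blastocysts adequately in KSOM(aa). They may contain fewer cells than in a clinical medium, but your students aren't counting cells. Stay with the KSOM(aa), and use your usual twinning rate to decide how many embryos to flush.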